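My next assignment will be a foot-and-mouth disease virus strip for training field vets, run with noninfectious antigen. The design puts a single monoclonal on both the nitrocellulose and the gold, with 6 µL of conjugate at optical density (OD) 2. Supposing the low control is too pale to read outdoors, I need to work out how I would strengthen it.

Ordinarily I'd add detector, but single-antibody strips for this virus can fade when given more. In the lumpy skin disease equivalent, extra antibody per particle hurts too. Other labs find gains with other targets, so I must measure my own direction. I'll test 0.5, 1, 1.5 and 2 times the lowest salt-stable coating, each across OD 0.5–8 at 6 µL, beside blanks. A pair recognizing separate epitopes, similarly titrated, gets priority if its negatives stay clear. Failing that, I'll keep whichever clean combination shows the low control best.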